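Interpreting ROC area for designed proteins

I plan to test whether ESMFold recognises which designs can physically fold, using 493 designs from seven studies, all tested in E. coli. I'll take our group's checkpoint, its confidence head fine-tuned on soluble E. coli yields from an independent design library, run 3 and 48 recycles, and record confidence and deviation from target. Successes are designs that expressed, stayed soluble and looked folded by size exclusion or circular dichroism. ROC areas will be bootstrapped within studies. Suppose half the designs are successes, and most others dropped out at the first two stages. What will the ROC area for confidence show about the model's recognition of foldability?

The ROC area measures how often a success receives higher confidence than a failure, so its meaning depends on why designs failed. Here most failed to express or stay soluble. Some of those probably cannot fold, but others may be foldable proteins lost to poor translation, toxicity, degradation or aggregation in E. coli. Their folding was never tested.

That matters especially for this checkpoint, because its confidence head was trained on soluble E. coli yield. It could separate successes from failures by recognising features such as charge and surface hydrophobicity, without recognising foldability at all. An independent training library prevents memorisation of the test designs, but the same shortcut transfers between libraries. Bootstrapping within studies and increasing recycles do not remove it.

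To get closer to folding, compare the original confidence head, your fine-tuned head and a simple sequence-based solubility predictor. Then score folded against unfolded designs among only the soluble ones, accepting wide intervals because few failures will remain. Deviation from target is a useful separate score if the structure prediction weights were frozen, although it faces the same mixed labels. Refolding or cell-free synthesis of some early dropouts would test those labels directly.

As planned, the ROC area will mainly show how well a solubility-trained score predicts soluble production in E. coli. Even a high value would not establish that ESMFold recognises which designs can physically fold.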